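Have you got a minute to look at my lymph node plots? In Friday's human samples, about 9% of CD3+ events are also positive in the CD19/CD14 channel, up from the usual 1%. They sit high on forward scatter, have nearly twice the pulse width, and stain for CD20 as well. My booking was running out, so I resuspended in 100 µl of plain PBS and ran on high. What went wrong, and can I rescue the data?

Those are almost certainly T cell and B cell doublets, and the data are probably usable. The high forward scatter and doubled width indicate two cells, and CD20 identifies the partner. A concentrated sample run on high sends more cells through the laser together, while plain PBS does little to discourage sticking.

I'd reanalyse Friday's files like this:

- Plot scatter against time and remove any bursts or unstable stretches.
- Gate singlets on FSC-A against FSC-H, then on side scatter width if recorded. Backgate to check that you aren't cutting out real blasts, which are large but stay near the singlet diagonal.
- Exclude the remaining CD19/CD14-positive events. If singlet gating alone brings them back near your usual 1%, that confirms the diagnosis.
- Apply the same strategy to your earlier samples, and compare subset frequencies before and after cleanup.

You can't separate a doublet into its two cells afterwards, so those events are lost. Random coincidence should barely alter proportions within the T cell gate, but absolute counts will be underestimated. Be more careful with Tfh and activated cells, since they may preferentially bind B cells, and any remaining doublets bring B cell CXCR5 and HLA-DR into your T cell gate. If those are your main readouts, flag the run and repeat from a frozen vial if you have one.

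Next time, resuspend at about 5 million cells per ml in PBS with 2% FCS and 2 mM EDTA, filter through 35 to 40 µm mesh just before running, and use low or medium flow. Should the population persist, dilute one tube and run it slowly. Coincident events will fall away, whereas physically attached pairs will remain and need more thorough pipetting in EDTA buffer before fixation.

When a booking is running out, you can fix in 1 to 2% formaldehyde for 15 minutes, wash, and keep the tubes cold and dark until morning, provided your panel tolerates fixation.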